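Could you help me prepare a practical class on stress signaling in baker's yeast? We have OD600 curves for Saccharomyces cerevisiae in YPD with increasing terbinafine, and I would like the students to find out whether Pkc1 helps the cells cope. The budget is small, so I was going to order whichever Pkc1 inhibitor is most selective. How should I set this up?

Growth in a well containing two compounds reflects any interference between them as well as their effects on the cell. Selectivity alone therefore cannot pick your reagent. In Candida albicans, the relatively selective cercosporamide enhances other ergosterol drugs yet can fail with terbinafine, and it reportedly shields hypersensitive mutants. Order staurosporine instead. The evidence is limited and comes from another species, so rehearse before the class.

Test staurosporine by itself in doublings from roughly 5 to 1,000 ng/mL, and choose the largest dose allowing about 90% growth. Prepare terbinafine dilutions with and without it, including weakly inhibitory ones. After 48 hours at 30°C, express each blank-corrected OD600 as a fraction of its own terbinafine-free control. Compare the lowest concentrations giving 80% inhibition.

If nothing shifts, check activity with micafungin, then check compatibility with terbinafine itself. Extra growth at inhibitory doses, or rescue of a hypersensitive strain, means you need another inhibitor. If sensitivity increases, tell the students that staurosporine affects many kinases and that confirming Pkc1 takes a genetic test.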